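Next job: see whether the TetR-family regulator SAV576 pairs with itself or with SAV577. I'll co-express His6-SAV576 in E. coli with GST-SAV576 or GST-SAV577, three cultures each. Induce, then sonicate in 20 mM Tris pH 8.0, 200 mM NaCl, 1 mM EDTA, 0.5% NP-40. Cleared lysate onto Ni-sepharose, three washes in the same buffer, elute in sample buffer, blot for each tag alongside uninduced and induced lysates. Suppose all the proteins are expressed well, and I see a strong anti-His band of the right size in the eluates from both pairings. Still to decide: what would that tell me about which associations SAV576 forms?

I need to trace why each protein would end up in the eluate. His6-SAV576 binds nickel through its own tag, and sample buffer releases it whether it was alone or had a partner. The anti-His antibody detects that bait, so I'd get the same strong band from both pairings even if SAV576 associated with nothing. SDS also separates noncovalent dimers, so the band's size tells me nothing about pairing. The partners carry GST, and only the anti-GST blot reports on them.

Could the buffer interfere? EDTA can strip nickel, but 1 mM is often tolerated, and a strong bait band would show that enough capacity survived. The Tris, 200 mM salt and nonionic detergent should leave a typical TetR dimer intact.

If I do see a GST band, I have to consider whether the fusion stuck to the resin, or whether SAV576 bound GST itself. Direct binding to GST is fairly unlikely. Resin background is more credible, since the proteins are overexpressed, the washes contain no imidazole, and sample buffer releases everything, including aggregates. Even roughly 1% carryover could show on a blot, although it wouldn't easily explain partner recovery approaching that of the bait. Neither effect is needed to explain the anti-His band.

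So this result would tell me only that His6-SAV576 was captured and eluted in both preparations, and it would establish neither self-association nor association with SAV577. I'd next read the anti-GST blot of those eluates, looking for each fusion at about 26 kDa above its untagged size. I'd include each GST fusion without His6-SAV576, and His6-SAV576 with GST alone. Bait-dependent recovery of GST-SAV576 would support self-association, which I'd expect of a TetR protein, and bait-dependent recovery of GST-SAV577 would support a mixed complex, provided GST alone doesn't come down.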